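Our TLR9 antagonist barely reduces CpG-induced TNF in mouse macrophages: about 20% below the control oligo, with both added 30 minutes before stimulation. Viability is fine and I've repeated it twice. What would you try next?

I'd lower the CpG dose and titrate the antagonist against it. The likeliest problem is saturating stimulation, where you can block much of the signaling and barely change TNF.

Assuming you're using a B-class CpG such as 1826, try 30, 100, 300 and 1,000 nM against antagonist at 0, 0.3, 1 and 3 µM, with matching control oligo doses. Inhibitory oligos often need a severalfold molar excess, so compare molar concentrations. Keep the 30 minute preincubation, which is normally enough, and collect at four to six hours, before TNF plateaus. If inhibition appears at lower CpG doses, work at one giving 50 to 80% of the maximal response.

The second possibility is that your control oligo also inhibits, since phosphorothioate oligos can compete for uptake and TLR9 binding regardless of sequence. Check any existing wells with CpG alone, and include them on this plate. If both oligos sit well below that value, reduce their concentration or change the control.

Third, the antagonist may be inactive or poorly suited to mouse TLR9. Check its species specificity and backbone, because an unmodified phosphodiester oligo degrades quickly in serum. Confirm the stock concentration by A260 and run a fresh aliquot beside an established inhibitor such as ODN 2088. If only the reference works, replace or resynthesize yours.

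If neither inhibitor works even at low CpG, suspect that some TNF is coming from endotoxin in a reagent. Wells with each oligo alone will reveal a stimulatory antagonist or control. To check the CpG stock, add polymyxin B at about 10 µg/mL, with LPS as a positive control, or simply try a new endotoxin-free lot. TLR9 knockout macrophages would settle it if you can borrow some.

Once you have good inhibition, test that dose against LPS and R848 to establish selectivity, as some TLR9 inhibitory oligos also block TLR7.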